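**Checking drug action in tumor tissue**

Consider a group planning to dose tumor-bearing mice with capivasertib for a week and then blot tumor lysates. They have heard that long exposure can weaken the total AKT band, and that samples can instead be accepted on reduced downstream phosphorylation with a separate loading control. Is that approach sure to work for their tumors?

It is the best starting point, though it has to earn its place in animal tissue. In cultured gallbladder cancer cells, a day of 25–50 µM capivasertib reduces total AKT signal and pS6 while increasing pAKT. Insisting on constant AKT there can reject effective treatments. In MCF-7 cells, the same drug leaves total AKT unchanged, so these tumors could show either pattern.

The group should compare drug with vehicle in about three independent pilots on the intended schedule, checking tissue viability as well. They should blot total AKT, pAKT, pS6, actin and the direct substrate pPRAS40, since S6 also responds to other signals. Each band is divided by actin and then expressed relative to the vehicle value. These figures set the cutoffs and the direction of pAKT, which will probably be upward.

No tumor should be discarded over its AKT bands before then. The group should begin by accepting evenly loaded lysates in which both pS6 and pPRAS40 are reduced, with or without a fall in total AKT.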